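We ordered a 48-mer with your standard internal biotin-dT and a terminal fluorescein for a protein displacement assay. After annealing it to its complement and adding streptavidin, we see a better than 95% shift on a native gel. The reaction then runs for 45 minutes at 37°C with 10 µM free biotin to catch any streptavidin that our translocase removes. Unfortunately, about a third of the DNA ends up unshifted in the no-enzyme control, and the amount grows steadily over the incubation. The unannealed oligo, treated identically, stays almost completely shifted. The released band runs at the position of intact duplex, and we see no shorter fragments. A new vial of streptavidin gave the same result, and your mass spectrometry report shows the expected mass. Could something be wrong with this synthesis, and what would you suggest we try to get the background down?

A faulty synthesis is unlikely, given the correct mass and stable single-stranded complex. Streptavidin dissociates faster from standard internal biotin-dT once the DNA is annealed, probably because the duplex crowds the short linker, and the free biotin prevents rebinding.

- Try traptavidin with your current oligo. It releases biotin about tenfold more slowly, though it may also be harder to displace.
- For a lasting fix, reorder with a longer spacer, such as PEG4 on the internal dT, or terminal biotin-TEG if your assay allows. A complement leaving a few unpaired bases around the biotin is a cheaper option.
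- With your current reagents, try 10 to 15 minutes with more enzyme, or 25 to 30°C. Subtract a matched no-enzyme control at each time point.

To confirm, incubate the duplex complex with and without free biotin. It should stay shifted without it. Check any replacement the same way, as a duplex, for the full 45 minutes at 37°C. Keep the trap in your real reactions, or rebinding will hide displacement.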